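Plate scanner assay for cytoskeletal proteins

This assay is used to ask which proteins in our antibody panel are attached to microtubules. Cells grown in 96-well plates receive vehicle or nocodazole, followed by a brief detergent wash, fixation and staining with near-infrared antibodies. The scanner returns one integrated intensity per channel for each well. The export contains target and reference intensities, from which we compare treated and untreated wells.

1. Treat each intensity as the sum of all detergent-resistant structures. The scanner counts nuclei along with microtubules, and nocodazole can add protein to the former while stripping it from the latter.
2. Do not subtract treated wells as fixed background. Dynein, dynactin, BICD2 and LIS1 can increase, apparently through recruitment to the nuclear envelope, so subtraction could give a negative "bound" amount.
3. Subtract a blank lacking primary antibody, normalise to a DNA stain, and calculate log2(nocodazole/vehicle). A dynein reference that rose would make steady targets look depleted.
4. Require lower tubulin and MAP4 signals on every plate, because these confirm loss of polymer and its passengers.
5. Score decreases as possible microtubule association and increases as possible relocation. Score nothing as a proven non-binder, since opposing movements can cancel and weak interactions may not survive washing.
6. Examine matching wells under a microscope, covering both treatments with and without detergent. Start at the nuclear rim for rising targets. Evidence across cell types is limited, so repeat this for each new line.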